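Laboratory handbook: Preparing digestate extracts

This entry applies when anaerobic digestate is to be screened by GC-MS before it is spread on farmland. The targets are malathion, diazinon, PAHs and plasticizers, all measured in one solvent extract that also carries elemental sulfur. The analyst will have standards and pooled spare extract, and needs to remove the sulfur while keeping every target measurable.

1. Start with coarse copper. Defaulting to tetrabutylammonium (TBA) sulfite because of EPA's pesticide warning about copper powder can cost you analytes. In clean solvent, granules preserve roughly 80–90% of malathion and diazinon and leave fewer semivolatiles poorly recovered.
2. Activate 10–40 mesh granules (at least 99.9% pure) in concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Skip nothing, since nobody knows which details matter.
3. Add about half a teaspoon at a time until new granules stop darkening. Refrigerate overnight and top up if more darken, since darkening signals reacting sulfur.
4. Treat three aliquots spiked at working levels and one unspiked aliquot, because recovery from digestate isn't established. Recovery is (spiked − unspiked) ÷ added.
5. Allow for matrix in the calibration, as enhanced response can conceal losses.
6. Treat a blank, because some plasticizers give high blanks with either cleanup.
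7. Adopt copper if recovery is adequate and the sulfur peak (m/z 64 and 256) is absent. If not, try TBA sulfite on fresh extract and choose by the weakest recoveries as well as the median.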